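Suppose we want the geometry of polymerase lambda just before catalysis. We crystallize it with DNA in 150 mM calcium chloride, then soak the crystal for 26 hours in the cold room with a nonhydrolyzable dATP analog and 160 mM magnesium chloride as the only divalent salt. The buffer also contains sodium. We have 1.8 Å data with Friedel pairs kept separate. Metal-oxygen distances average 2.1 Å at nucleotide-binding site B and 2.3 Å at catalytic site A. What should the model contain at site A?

The crystal grew in concentrated calcium, so site A probably held calcium when the soak began. It can remain about 70-80% calcium after a day in magnesium. Site B may replace its metal along with the nucleotide, so full exchange there says nothing about site A. Even product, had we used a reactive nucleotide, would record only that catalysis occurred sometime before freezing.

Diffraction averages over all copies of the site. Let a fraction f contain calcium ions, with 18 electrons, and the rest contain magnesium or sodium ions, with 10. The average count is 18f + 10(1 − f) = 10 + 8f. At f = 0.75, a light ion leaves six electrons unexplained. A calcium-only model matches the count at occupancy p when 18p = 10 + 8f. For a fully occupied site, therefore,

f ≈ (18p − 10)/8.

This leads to the following procedure.

1. List the cations encountered, here calcium, magnesium and sodium. Build 0.7 calcium and 0.3 magnesium as alternatives first.

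2. Refine their occupancies with a total no greater than one. Keep B-factors near those of the ligands, since a low B-factor can mimic extra electrons. Refine site B separately, and confirm convergence from different starts.

3. Try a light ion alone and look for positive difference density. Then try calcium alone and apply the formula. Note that p near 0.56 requires no calcium at all.

4. Loosen the distance restraints. Magnesium gives about 2.1 Å, calcium and sodium both give 2.3-2.5 Å, and mixtures fall between. Our 2.3 Å cannot establish sodium.

5. Calculate an anomalous difference map, where calcium far outshines both light ions. Trust a missing peak only when sulfur or phosphorus is visible.

Quote the fractions as approximate. The starting ratio has narrow support, and other conditions may allow full exchange, so let these checks decide.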